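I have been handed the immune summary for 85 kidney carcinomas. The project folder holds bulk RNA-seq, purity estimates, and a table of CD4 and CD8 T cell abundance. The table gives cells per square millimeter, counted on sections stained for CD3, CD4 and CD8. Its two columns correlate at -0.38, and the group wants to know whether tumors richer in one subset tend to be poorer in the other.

That value would make me pause if the columns came from a linear-scale least squares fit to expression. There, a few signature genes with extreme tumor expression can dominate the error and shift signal between the similar CD4 and CD8 references. At -0.3 or below, I would remove the union of each tumor's top signature gene and refit before interpreting anything.

These values, though, are cells counted on slides. The RNA-seq played no part in producing them, so no transcript could have traded one subset for the other, and there is nothing to prune. They are also densities, with no requirement to sum to one.

I will do the ordinary association analysis. I will check the staining quality records, plot one density against the other, and look for influential specimens or batch differences. Then I will report the correlation with its confidence interval, adding a rank correlation if the densities are skewed. The subsets stay separate. If the plot supports it, I will describe a modest inverse association in this cohort, without claiming that either population suppresses the other.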